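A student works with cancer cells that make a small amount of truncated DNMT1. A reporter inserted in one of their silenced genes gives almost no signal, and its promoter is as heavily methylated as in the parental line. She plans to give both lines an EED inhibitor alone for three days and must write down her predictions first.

**What should she predict?** The mutant's reporter may rise roughly tenfold or more with methylation unchanged, while the parent should respond much less.

**Why does equal methylation not imply equal silencing?** DNMT1 also helps recruit histone-modifying repressors, and scarce, truncated protein probably does this poorly. That explanation is unproven, and the evidence covers only one allele and background.

**How should she test her prediction?** She should divide treated by vehicle signal within each line and bisulfite-sequence the promoter. Induction without methylation loss points to derepression through chromatin.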